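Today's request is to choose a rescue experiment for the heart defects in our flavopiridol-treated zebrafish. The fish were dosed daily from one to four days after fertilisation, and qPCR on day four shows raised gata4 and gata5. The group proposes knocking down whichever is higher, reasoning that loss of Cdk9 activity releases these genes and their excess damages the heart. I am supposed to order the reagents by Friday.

The only RNA was taken three days into treatment. By then, polymerase II Ser2 phosphorylation can be back to normal despite daily dosing, Cdk9 protein can be elevated, and gata4 can have swung from low to high. If these genes were initially reduced, a knockdown could deepen the shortage. The damaged hearts do not prove continuing inhibition.

Before ordering, I will sample treated and vehicle siblings three hours after dosing begins, then daily. I will measure both transcripts and blot for phospho-Ser2, total polymerase II, Cdk9 and a loading control. The deciding sample is the earliest in which normalised phospho-Ser2, divided by the same-age control, is clearly below one.

If the genes fall there, restoring their expression is the better rescue to test. If they rise, knockdown remains reasonable. Low phospho-Ser2 on day four would not settle this, because transcripts can rebound under sustained inhibition.

Recovery has only limited support, from whole larvae, so I will check hearts if feasible. I also want genetic confirmation, with Cdk9 protein loss measured.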